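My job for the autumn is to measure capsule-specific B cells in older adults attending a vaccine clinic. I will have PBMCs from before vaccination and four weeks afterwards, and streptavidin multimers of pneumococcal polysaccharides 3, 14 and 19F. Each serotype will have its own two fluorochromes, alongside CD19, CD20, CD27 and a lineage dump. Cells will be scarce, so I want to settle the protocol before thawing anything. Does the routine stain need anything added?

I should run the routine stain as it stands, with the exact two-colour gate and no additional blocking antibody.

The case that would call for more is group B Streptococcus. Its sialylated polysaccharide multimers label a sizeable population of human blood B cells with several serotypes at once, partly because of Siglecs, especially Siglec-9. For those probes I would put in an anti-Siglec-9 step. Mine are pneumococcal, and pneumococcal multimers work without it, giving mostly single-serotype cells and specific counts under the exact gate. Sialic acid is a likely reason for the difference rather than a proven one, but my decision is the same whatever the reason turns out to be.

So this is what I will do at the bench.

1. I will thaw both visits from each person together, so that day-to-day staining differences don't get mixed up with the vaccine response.
2. I will apply Fc block, followed by the viability dye and surface antibodies.
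3. I will add the six labelled multimers at their titrated concentration, incubate cold and in the dark, and wash.
4. I will set compensation with single-colour controls and acquire as much of each tube as possible, because the cells I want are rare.
5. I will gate live singlets, discard dump-positive events and select B cells.
6. I will call a cell specific for serotype 3 only when it carries both serotype 3 colours and is negative for the four belonging to 14 and 19F. The other two serotypes get the equivalent rule. Any cells binding several serotypes will be tallied on their own.
7. I will express each count per million B cells, note the CD27-positive share and compare the visits within each person.

Step 6 deserves the most care, since it defines the number I report. I'll build that gating template now and put my limited cells into the measurement itself.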